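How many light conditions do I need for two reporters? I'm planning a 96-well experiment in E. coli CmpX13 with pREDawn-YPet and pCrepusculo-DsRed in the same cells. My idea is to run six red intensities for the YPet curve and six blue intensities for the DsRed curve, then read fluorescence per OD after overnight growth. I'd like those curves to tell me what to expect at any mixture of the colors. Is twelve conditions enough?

Best answer: No, and I would change a plasmid first. In this pair, DsRed per OD is lower without red light than with it, even though nothing was designed to connect the circuits. A blue curve taken without red will therefore underpredict DsRed once red is on.

Put YPet on pREDusk, which lacks pREDawn's inverter. With pCrepusculo, each reporter then responds only to its own color. Red will now switch YPet off, and its maximum will be about sevenfold lower. Stay at moderate blue, as very strong blue may trigger either red circuit.

Next, cross your six red levels with your six blue levels, including zero for each, and read both reporters in all 36 conditions. Pulsing 624 nm and 463 nm together for 20 seconds on and 180 seconds off works well. DsRed should stay flat as red changes, and YPet should stay flat as blue changes.

If red activation or high output is essential, pREDawn has to pass that grid in triplicate. For predicting mixtures from two curves, go with pREDusk.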